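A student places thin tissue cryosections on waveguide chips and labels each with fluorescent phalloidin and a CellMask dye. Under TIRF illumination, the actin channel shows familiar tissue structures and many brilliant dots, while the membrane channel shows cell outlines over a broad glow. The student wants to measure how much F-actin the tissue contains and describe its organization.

1. Should the dots count as actin? Scattered dense dots should be excluded and reported as probable artifacts, because phalloidin combined with CellMask produces them on these chips, whereas phalloidin alone does not.

2. Would swapping fluorophores solve this? Both Atto647N and Atto565 conjugates are affected. The student should instead stain adjacent sections on separate chips and quantify the phalloidin-only section. If dots persist there, another cause is likely.

3. What reduces the glow? It comes from membrane dye bound to the chip, so the student should illuminate through the waveguide until it levels off before recording.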